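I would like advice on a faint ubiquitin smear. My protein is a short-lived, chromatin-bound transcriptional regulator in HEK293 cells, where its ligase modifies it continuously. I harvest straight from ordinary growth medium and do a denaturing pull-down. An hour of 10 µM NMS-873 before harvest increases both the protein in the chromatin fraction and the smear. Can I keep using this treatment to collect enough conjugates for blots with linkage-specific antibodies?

Yes, keep using it. The case for caution arises when a p97 or proteasome inhibitor precedes a stimulus, such as UV, that demands a sudden burst of ubiquitylation. That burst can be suppressed, probably because the available ubiquitin is already locked in other conjugates. Your protein is modified continuously, and you apply no stimulus. Its conjugates are among those that accumulate as removal stops, so ordinary trapping suits your purpose.

Treat matched dishes with NMS-873 or vehicle for your usual hour. Lyse under denaturing conditions, digest with nuclease to release chromatin-bound material, and pull down the regulator alongside a negative control. Probe for total ubiquitin, the regulator and your chosen linkages. Divide each ubiquitin signal by the recovered regulator and express it relative to vehicle, which distinguishes more modification from simply more protein.

Experience with these inhibitors varies between labs, so confirm the enrichment in an independent repeat before scaling up. When you report the linkages, state that they came from p97-inhibited cells, since the drug may enrich some chains more than others.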